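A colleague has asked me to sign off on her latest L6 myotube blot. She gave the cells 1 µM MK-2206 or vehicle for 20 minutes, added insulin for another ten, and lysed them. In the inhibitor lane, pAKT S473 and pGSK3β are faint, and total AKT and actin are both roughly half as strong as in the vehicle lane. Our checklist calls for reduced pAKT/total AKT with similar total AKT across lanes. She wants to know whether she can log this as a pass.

A quick pass would credit the drug with fading that may partly reflect less sample in the lane. Could the lower AKT be a real response? That can happen after many hours with an ATP-competitive inhibitor, such as a day of high-dose capivasertib, and actin then stays intact. These cells saw an allosteric inhibitor for just half an hour. I have no reason to expect AKT depletion, so our usual checklist applies.

AKT and actin are down together, which points to loading, transfer or sample damage. I will ask her to measure the protein concentrations again, load equal amounts and check the transfer with a total protein stain. Total AKT should then match between lanes. If the lysate proves degraded, she will need a fresh preparation.

On the repeat, I will divide pAKT by total AKT in each lane and compare inhibitor plus insulin with insulin alone. MK-2206 should lower that ratio, and reduced pGSK3β will support the result. I will sign once that blot meets the existing limits.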